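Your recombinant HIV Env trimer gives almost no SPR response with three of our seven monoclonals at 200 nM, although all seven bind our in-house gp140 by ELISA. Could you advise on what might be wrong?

The likeliest explanation is that those three antibodies recognize epitopes hidden on a closed trimer. ELISA-coated gp140, particularly if uncleaved, often exposes V3, CD4-induced and gp41 epitopes. The four that bind suggest the trimer and assay are broadly working.

I'd check these possibilities in order:

1. The epitopes are occluded. Test PGT145 or PGT151, as appropriate for the strain, alongside 17b or F105. Strong binding by the former and little by the latter indicates a closed trimer. Adding soluble CD4 may reveal V3 and CD4-induced sites, although some stabilized designs resist opening.

2. The epitopes are absent. Compare strain, glycan sites and construct boundaries with your gp140. Many soluble trimers end at residue 664 and lack most of the MPER, so you may need a different construct.

3. Binding is weak, slow or blocked by immobilization. Use tag capture instead of amine coupling, and try up to 1 to 2 µM antibody with five to ten minute injections. If you capture the antibodies instead, confirm that all seven load.

The quickest comparison is to run both antigens in the same SPR format. If the three fail on both, suspect low affinity or coating-exposed epitopes. If they bind only your gp140, suspect conformation or sequence.

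Should the trimer-specific controls also fail on a fresh aliquot, please send us the lot number and sensorgrams so we can investigate.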